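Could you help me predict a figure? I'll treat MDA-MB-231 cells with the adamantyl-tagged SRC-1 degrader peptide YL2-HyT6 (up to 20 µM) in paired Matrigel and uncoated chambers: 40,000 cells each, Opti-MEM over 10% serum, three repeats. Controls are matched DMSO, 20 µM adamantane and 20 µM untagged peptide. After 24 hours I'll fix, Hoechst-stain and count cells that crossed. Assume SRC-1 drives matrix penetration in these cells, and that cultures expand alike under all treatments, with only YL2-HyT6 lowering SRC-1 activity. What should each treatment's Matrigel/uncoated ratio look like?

Each seeded cell can remain above the membrane, die, divide or reach the underside. Crossing an uncoated insert requires attachment and movement towards serum, while crossing a coated one also requires matrix penetration. The ratio therefore largely cancels effects common to both chambers and retains the effect on penetration.

Toxicity from the tagged peptide could remove cells before they cross. However, cultures expand alike under all treatments, which leaves little room for substantial killing, and an equal fractional loss in both chambers would cancel. Reduced general motility is more plausible after SRC-1 loss and could lower the uncoated count. It should also slow cells in the coated chamber, where the assumed penetration defect imposes an additional loss. For illustration, if motility fell to 70% and penetration to 50% of control, the counts would be 70% and 35%, and the ratio would still halve.

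At counting, Hoechst also labels cells left on top. Including them would mask the difference, but the usual swabbing of the upper face removes this problem.

YL2-HyT6 should therefore give the only reduced Matrigel/uncoated ratio, with a decline that deepens towards 20 µM or levels off once SRC-1 depletion is maximal. DMSO, adamantane and untagged peptide should give similar ratios, probably below one in absolute terms because Matrigel is a barrier. Normalized to DMSO, the three control bars should lie near 100%, with effective YL2-HyT6 doses below them. The size of the drop cannot be predicted from these assumptions.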